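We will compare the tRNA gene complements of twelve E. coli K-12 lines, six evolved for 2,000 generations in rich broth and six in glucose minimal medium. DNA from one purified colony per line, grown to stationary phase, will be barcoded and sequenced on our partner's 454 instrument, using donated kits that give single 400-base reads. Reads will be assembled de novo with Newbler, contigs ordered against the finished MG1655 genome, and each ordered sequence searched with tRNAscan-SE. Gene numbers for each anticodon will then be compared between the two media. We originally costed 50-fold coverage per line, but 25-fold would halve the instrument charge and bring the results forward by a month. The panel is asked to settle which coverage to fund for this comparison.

Your choice depends on what the extra reads would buy. At very low coverage, gaps make genes disappear. As coverage rises, those gaps close, until the assembly is limited by repeats and further reads add mostly cost. At 25-fold, random sampling should leave almost none of an E. coli genome uncovered, so you are already near that plateau.

Could 454 homopolymer errors justify 50-fold? They are partly systematic, so doubling depth helps only modestly, and they should seldom change an anticodon assignment. Using one colony limits you to one genotype per line, but six independent lines per medium is legitimate replication. Stationary phase is helpful, because it flattens the replication gradient in read depth.

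Repeats are harder to dismiss. A 400-base read easily spans one tRNA gene, but several of these genes lie within the seven ribosomal RNA operons, each about 5 kb long, and others sit in tandem arrays of near-identical copies. Newbler is liable to collapse such regions or break contigs there. A large duplication acquired during evolution could likewise assemble as a single copy. Ordering contigs against MG1655 does not restore the missing copies, so tRNAscan-SE could report assembly differences as evolution while missing real gains. Since copy number is your endpoint, that matters, and 50-fold coverage makes the reads no longer.

The information is still in the reads, though. If you map them to MG1655, a duplication spanning several kilobases should show roughly doubled depth, which is readily visible at 25-fold. A single gene gained or lost within a short array is more difficult. Here 50-fold would help, but it cuts sampling noise by only about 30%, whereas a PCR product across the array shows a length change directly and cheaply.

I would fund 25-fold, with the gene counts based on reference mapping, read depth and junction reads in place of the assembly totals. Use a little of the saving to size the tandem tRNA arrays by PCR in all twelve lines. I am confident that doubling coverage would not make the assembly counts reliable, and fairly confident that this plan will catch the changes you care about.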